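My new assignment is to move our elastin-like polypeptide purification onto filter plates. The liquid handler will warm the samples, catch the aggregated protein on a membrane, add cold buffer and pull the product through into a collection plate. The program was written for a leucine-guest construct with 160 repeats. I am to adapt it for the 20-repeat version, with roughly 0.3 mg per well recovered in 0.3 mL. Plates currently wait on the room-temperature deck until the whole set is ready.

Cold filtration does the same job as a cold spin: it removes whatever has failed to dissolve. The long construct should pass through after chilling, but a 20-repeat leucine ELP can remain aggregated well below its assembly temperature. At the planned 1 mg/mL, I could leave much of it on the membrane and mistake that for poor expression. The essential changes are to eliminate the warm wait and to sonicate on ice before the cold separation.

1. I will process plates individually, warming only until the protein aggregates, filtering promptly and chilling at once. The deck is probably above this chain's transition temperature.
2. I will use as few thermal cycles as possible. If our construct has a histidine tag, lysis in 8 M urea followed by metal-affinity purification may leave only one cycle to do.
3. I will resuspend each well's retained material in 1 mL of ice-cold buffer, giving about 0.3 mg/mL. Where practical, the input should also stay under 0.4 mg/mL. Extra volume alone may not rescue precipitate.
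4. I will transfer the suspensions to capped tubes and bath sonicate them on ice, beginning with 30 minutes and renewing the ice. Compacted material may take longer.
5. I will filter a small portion cold and compare the filtrate with the retained material on a gel. For clean samples, I can also use dynamic light scattering on unfiltered liquid at 5 °C, looking for sizes below about 10 nm.
6. If product is still insoluble, I will add cold buffer and repeat sonication before filtering the rest.
7. Any concentrated stocks we freeze will be sonicated on ice again after thawing.

These settings are provisional. They come from one construct family, and other labs have had mixed outcomes. Before fixing the program, I will check recovery from a few wells with and without sonication.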